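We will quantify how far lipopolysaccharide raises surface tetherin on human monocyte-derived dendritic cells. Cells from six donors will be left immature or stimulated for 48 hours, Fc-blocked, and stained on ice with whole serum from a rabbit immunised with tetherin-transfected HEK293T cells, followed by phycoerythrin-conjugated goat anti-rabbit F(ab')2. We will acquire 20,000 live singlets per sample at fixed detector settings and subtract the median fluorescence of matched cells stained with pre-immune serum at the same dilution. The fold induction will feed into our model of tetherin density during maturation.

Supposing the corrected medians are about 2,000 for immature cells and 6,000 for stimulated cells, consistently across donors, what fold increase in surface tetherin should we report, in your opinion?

The arithmetic gives 6,000/2,000, or threefold, but assigning that ratio to tetherin depends on what each reagent binds. Fc blocking and the F(ab')2 secondary limit Fc receptor binding, while staining on ice limits internalisation and complement activity. Matched subtraction largely handles those residual effects and autofluorescence.

The serum is the serious problem. The rabbit was immunised with whole human cells, so it will have responded to many surface proteins besides tetherin. Dendritic cells share many of these, including HLA class I, beta-2-microglobulin and integrins. Pre-immune serum lacks these induced antibodies and cannot correct for them, and no adsorption step is described.

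This contribution could easily dominate. HLA class I is abundant and itself rises with LPS maturation, so it could produce a consistent increase in every donor. Conversely, a constant background of 1,500 would conceal a ninefold tetherin increase. The observed ratio is therefore neither an upper nor a lower bound.

No tetherin fold increase should be reported or entered into the model. The data show only a threefold rise in antiserum binding. The measurement should be repeated with a validated anti-tetherin monoclonal at saturation, or with serum exhaustively adsorbed against tetherin-negative HEK293T cells and shown not to stain tetherin-knockout dendritic cells in either state.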